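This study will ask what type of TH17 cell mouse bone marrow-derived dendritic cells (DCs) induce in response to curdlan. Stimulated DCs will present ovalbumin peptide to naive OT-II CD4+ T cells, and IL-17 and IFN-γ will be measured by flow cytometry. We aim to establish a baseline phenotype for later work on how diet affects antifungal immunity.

Use DCs primed for 48 h for the primary analysis, with a paired 3 h control from each mouse. With human monocyte-derived DCs and naive T cells, IFN-γ co-producers account for about three quarters of IL-17+ cells after 3 h priming but about a fifth after 48 h, because short priming provides inadequate active TGF-β. The effect is not established in mice, so 48 h is our starting point and the control checks whether it carries over.

All DCs will be washed alike and cultured 1:1 with T cells for five days. The endpoints will be IL-17+ cells divided by live CD4+ cells, and double-positive cells divided by IL-17+ cells.

Three contrasts will be calculated within each mouse: 48 h against 3 h, 3 h with and without 20 ng/ml active TGF-β1, and 48 h with and without a mouse-reactive anti-TGF-βRII, initially at 5 µg/ml. Co-production seen only after short priming will not be called characteristic of curdlan. The baseline will be taken from the 48 h arm and reported with that duration.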